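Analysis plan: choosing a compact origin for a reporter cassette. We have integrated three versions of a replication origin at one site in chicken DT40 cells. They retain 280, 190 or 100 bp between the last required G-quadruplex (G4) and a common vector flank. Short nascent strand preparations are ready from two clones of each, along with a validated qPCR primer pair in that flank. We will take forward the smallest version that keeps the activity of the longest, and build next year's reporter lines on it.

A hasty ranking could select a weakened origin, because each deletion pulls the shared amplicon towards the initiation peak. Moving less than 200 bp can change signal about twofold. We will therefore centre amplicons 330 bp downstream of the G4, which means 50, 140 and 230 bp into the flank, respectively. Each pair will be calibrated on its line's genomic DNA and normalised to a strong endogenous origin, allowing for copy number. The effect's size rests on little evidence, so we will confirm the choice at several matched distances before building reporters.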